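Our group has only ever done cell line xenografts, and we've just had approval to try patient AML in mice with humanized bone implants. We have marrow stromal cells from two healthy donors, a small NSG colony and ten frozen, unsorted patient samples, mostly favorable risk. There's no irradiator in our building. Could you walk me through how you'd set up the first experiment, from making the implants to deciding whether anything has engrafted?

I'd start with a pilot of three samples in four mice each, choosing those with high blast counts and spare vials. Include a non-favorable case if you can, since favorable-risk AML is slow and you need some evidence that the system works. Allow about nine months.

Expand each stromal donor separately in alpha-MEM with 10% human platelet lysate and 2 U/mL heparin, and use them by passage 3. For each implant, mix 2 million cells in 60 µL lysate with 240 µL cold Matrigel-type matrix and inject subcutaneously into 6 to 8 week old females. Give each mouse two implants per donor, because donors vary greatly in bone formation. Daily subcutaneous PTH(1-34) at 40 µg/kg for 28 days helps. By 8 to 10 weeks, ossicles should be hard and purplish. Confirm a marrow cavity histologically in two spare mice before thawing any AML, and find new donors if neither makes one.

You don't need an irradiator. Give busulfan at 20 to 25 mg/kg intraperitoneally 24 hours before the cells, checking tolerance in a few mice first. Skipping conditioning is reasonable if they tolerate it poorly, though take may be lower.

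Thaw the AML into warm medium with DNase and deplete CD3 cells with beads to prevent graft-versus-host disease. Avoid CD34 selection, which can discard the initiating cells in NPM1-mutant cases. Under anesthesia and analgesia, inject 0.5 to 1 million viable cells in 20 µL into one ossicle per donor, leaving the others to show spread.

If you use the anti-CD3 antibody OKT3 instead of beads (1 µg per million cells for 15 to 30 minutes, unwashed), inject by tail vein, which can seed ossicles about as well even without irradiation. Injected locally, OKT3-coated T cells can survive and cause graft-versus-host disease before slow AML establishes. This may not hold in every lab, so check take in your pilot, and follow weight weekly and blood CD3 monthly.

Aspirate an ossicle (an injected one, if you injected locally) at 12 and 18 weeks, since blood often stays negative, and wait until 24 to 30 weeks before calling a failure. At harvest, stain crushed ossicles, femur and spleen for viability, human and mouse CD45, CD33, CD34, CD19 and CD3. I'd call engraftment at 0.1% or more human cells, predominantly myeloid and carrying the patient's fusion or driver mutation. A mixed CD19 and CD33 graft usually means normal stem cells took instead.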